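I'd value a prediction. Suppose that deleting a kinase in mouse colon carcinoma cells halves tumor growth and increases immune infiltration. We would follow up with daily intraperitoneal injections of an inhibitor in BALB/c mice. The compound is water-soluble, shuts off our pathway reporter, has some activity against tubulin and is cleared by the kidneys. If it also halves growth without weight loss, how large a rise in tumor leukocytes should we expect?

Your forecast carries a result from altered cancer cells over to an animal dosed throughout. Once the surrounding cells are exposed too, their response reflects both the tumor's signals and whatever the compound does to them. Those influences can pull in opposite directions without the growth curve showing it.

Activity against tubulin matters because leukocyte precursors and activated lymphocytes must divide. Infiltration could fall short of the knockout's, or even drop below vehicle, and you would be crediting immunity for a benefit it didn't provide.

I can't give a size or even a direction for your compound, but a reversal is possible. In mouse lung tumors, Ago2 deletion roughly triples leukocytes and works through adaptive immunity. The inhibitor acriflavine can slow growth equally and satisfy reporter, knockout, rescue and weight checks, while halving leukocytes and remaining effective without T and B cells. Damage to dividing leukocytes is only a proposed cause, and the picture from other labs is mixed.

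To find out in your system, measure CD45+ cells per milligram at about day five and again later. If they decline, look at blood, spleen and treated knockout tumors, where losses would point beyond the cancer cells' kinase. Then test both interventions against their controls in normal and Rag2-deficient BALB/c mice. Treat the inhibitor as a substitute only if it shares the knockout's immune dependence and moves infiltration the same way.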